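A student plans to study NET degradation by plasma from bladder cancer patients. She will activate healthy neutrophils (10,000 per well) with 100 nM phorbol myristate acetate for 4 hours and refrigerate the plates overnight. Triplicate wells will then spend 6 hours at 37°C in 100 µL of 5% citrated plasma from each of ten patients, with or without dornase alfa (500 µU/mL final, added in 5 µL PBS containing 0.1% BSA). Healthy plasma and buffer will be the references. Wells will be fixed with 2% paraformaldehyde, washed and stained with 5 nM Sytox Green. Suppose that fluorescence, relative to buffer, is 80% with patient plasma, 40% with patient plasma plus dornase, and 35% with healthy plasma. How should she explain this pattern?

I read the Sytox signal as DNA still attached after fixation and washing, so lower fluorescence means more NET material was removed. Refrigeration, fixation and washing may each affect that amount, but the buffer wells undergo them too.

Could the dornase vehicle loosen NETs or alter their breakdown? Five microlitres of 0.1% BSA supplies 5 µg of albumin, while the 5 µL of plasma in each well already supplies roughly 200 µg. The PBS adds only about 5% to the volume. I can't see such small changes halving the signal, so the enzyme is much the likelier cause.

Citrate also does more than prevent clotting, since it binds the calcium and magnesium that DNase I needs. At 5% plasma, I estimate roughly 0.5–1 mM remains, which could matter in a diluent poor in those ions. But healthy plasma carries the same anticoagulant and removes 65% of the signal, and dornase works in patient plasma, so the conditions evidently support digestion.

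I also wonder whether patient plasma adds signal through its own DNA, or through proteins that the fixative traps on the NETs. Ten thousand neutrophils contain roughly 60 ng of DNA, whereas 5 µL of plasma at a raised 100 ng/mL supplies only 0.5 ng. Protein gives little Sytox fluorescence, so neither plausibly explains a gap of 45 percentage points.

I would have her explain that the patients' plasma degrades NETs poorly, removing about 20% of the signal against 65% for healthy plasma, and that dornase restores removal to a nearly healthy 60%. This fits insufficient effective DNase activity, with NETs that remain digestible. It doesn't establish whether the patients have less enzyme, or have inhibitors or NET-protecting proteins that extra enzyme overcomes. Measuring DNase I and mixing patient with healthy plasma would help separate those explanations.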